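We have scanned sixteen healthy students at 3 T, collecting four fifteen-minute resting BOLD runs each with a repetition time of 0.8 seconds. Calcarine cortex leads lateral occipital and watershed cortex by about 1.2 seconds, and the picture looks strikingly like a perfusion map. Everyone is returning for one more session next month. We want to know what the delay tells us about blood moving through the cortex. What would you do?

Most people would first read the 1.2 seconds as travel time, then regress out the global signal to remove it. However, arterial arrival differs across healthy cortex by only about half a second, whereas local hemodynamic response timing varies by seconds. Your late regions most likely just respond more slowly. Other groups' findings are mixed and direct evidence is largely confined to visual cortex, so use the return visit to check.

Begin by rebuilding the resting map. Filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and choose the τ within ±6 seconds maximizing corr[voxel(t+τ), reference(t)], with mean gray matter as the reference. Keep peaks above about 0.3, after checking that threshold against an autocorrelation-adjusted null for your run length.

The most valuable addition is a wide-field reversing checkerboard, 6 seconds on and 24 off. Visual neural latencies differ by under 0.1 seconds, making the trigger effectively synchronous. Map lags against the activated region's mean.

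Next, apply spatial and then temporal independent component analysis to the resting runs, and map each network's lags against its own time course.

Center all maps, correlate each with the global map over shared voxels, and test atanh(r) across students. Substantial agreement shows that no traveling trigger is required. Expect weaker agreement for single networks, especially small ones, and remember that aligning their offsets to the global map can inflate a composite's agreement.

If networks share the pattern, even voxelwise shifted global regression will leave it in your data. Before any claim about neural propagation, approximately correct each series by replacing voxel(t) with voxel(t+τ).

If the checks agree, describe the lags as "most likely reflecting regional differences in hemodynamic response timing." Add that lag alone cannot separate arrival from response, that draining veins do show transport delays, and that the global signal may have neural sources.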